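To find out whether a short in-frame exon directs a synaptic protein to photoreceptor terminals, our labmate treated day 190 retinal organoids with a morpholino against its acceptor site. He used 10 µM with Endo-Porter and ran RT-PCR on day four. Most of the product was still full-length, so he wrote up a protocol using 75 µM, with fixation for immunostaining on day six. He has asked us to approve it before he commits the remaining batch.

The main change we recommend is to treat for a month at the low concentration. His protocol assumes that skipping crests in the first week, as it often does in monolayers. Mature organoids can respond far more slowly, with something like a third of transcripts skipped four weeks after one dose and upwards of half after weekly doses. Toxicity begins rising near 25 µM, so at 75 µM a misplaced protein might simply reflect damage.

He should proceed as follows.

1. Rank acceptor and donor oligos in a brief concentration series. High concentrations may be needed to separate them, but serve only for ranking.

2. Set the working concentration from lactate dehydrogenase release, beginning near 10 µM, however faint the early product.

3. Run a single-dose group and a weekly group for at least four weeks, each with a matched control oligo. Document medium changes, which determine how long a dose stays available.

4. Harvest weekly and compute percent skipping as 100 × skipped / (skipped + full-length). Controls must be the same age, since inclusion shifts with development.

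5. If skipping is too low, add weeks or doses before considering more concentrated oligo. A curve that is highest at its end has not revealed its peak.

6. Verify by qPCR. With nearly complete baseline inclusion and steady total transcript, the percentage loss of exon-containing transcript should approximate the gel value.

7. Stain terminals at week four or later, and measure total mRNA and protein. Even an in-frame skip can reduce protein, so compare against a knockdown of all isoforms before crediting the exon with any change.

This schedule draws on a single microexon in a single stem cell line, with nothing known past the first month. His weekly samples will show whether it suits this target before he fixes the tissue.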